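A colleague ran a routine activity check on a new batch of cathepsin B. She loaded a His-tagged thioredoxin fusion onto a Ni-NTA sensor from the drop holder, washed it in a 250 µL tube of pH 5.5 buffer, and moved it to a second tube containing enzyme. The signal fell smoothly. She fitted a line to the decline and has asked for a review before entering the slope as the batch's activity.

That slope should not be entered yet, because it combines proteolysis with the escape of uncut fusion. Nickel holds His tags less firmly in acid, and in a tube the resulting loss can reach a few percent a minute. A smooth trace cannot distinguish the two processes.

She should repeat the run, keeping her loading step and a 60-second tube wash. The essential change is to finish in the drop holder, where net escape is close to zero. She should give the sensor 30 seconds in 4 µL of fresh buffer, then exchange that for 4 µL of enzyme in identical buffer. Going straight from tube to enzyme drop would put the transfer shift inside her measurement.

She can expect a level trace before the enzyme arrives. Activity is then the downward slope over approximately 2 to 10 seconds, less any blank measured in a drop. Her earlier tube drift is no guide to that blank.

Because this behavior has been only lightly tested, she should confirm that inactivated enzyme stays nearly flat for the same duration.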